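How much of something you find in a compartment depends on how easily it gets out, as well as how fast it gets in.

Our metabolomics users meet this when seeking the molecule behind a drug's action. The active metabolite can decline in cell extracts, possibly because it is secreted, so a shortlist of increases misses it. The medium needs inspecting too.

Yeast users meet it when measuring autophagy, the cell's recycling process, with an enzyme that accumulates as recycling proceeds. Growing cells can show little signal despite ongoing activity, probably because every division shares out the enzyme. In each case, a low reading conceals an outflow.

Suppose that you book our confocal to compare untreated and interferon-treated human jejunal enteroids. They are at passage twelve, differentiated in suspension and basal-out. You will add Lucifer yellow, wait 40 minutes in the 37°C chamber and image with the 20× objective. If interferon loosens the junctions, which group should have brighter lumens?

The lumen is your compartment, and loosened junctions provide an outflow, much as secretion or division would. They might seem to be the only way in as well, but these cultures can actively deliver Lucifer yellow to the lumen, probably through apical BCRP. The untreated group may thus be brighter, suggesting wrongly that interferon tightens the barrier.

Not every lab sees this, so please pilot it with your own line. If untreated lumens fill, do not call them leaky. Preload both groups with 100 µM dye for about 30 minutes at 37°C, and compare how well about 40 enteroids in each maintain their lumen-to-bath ratio over 90 minutes in calcium-containing medium. Then add more than enough EDTA to bind the divalent cations. Count an enteroid as intact if its signal was steady and has fallen sharply 30 minutes later.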